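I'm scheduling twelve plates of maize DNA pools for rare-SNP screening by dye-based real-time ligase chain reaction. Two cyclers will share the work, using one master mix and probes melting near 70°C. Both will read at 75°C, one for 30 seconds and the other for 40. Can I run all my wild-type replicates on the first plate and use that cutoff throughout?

A shared cutoff assumes a shared background, yet your programs leave an active enzyme waiting for different times during measurement. Longer waits allow more stray product, which subsequent cycles multiply.

Ligase probably joins some probes falsely during the read, despite being above their melting temperature. Wild-type pools on the 40-second program should therefore cross earlier, and a cutoff from the other machine could label them carriers. Borrowing in the opposite direction would discard weak positives. A ten-second increase can raise detection and quantification limits roughly threefold, though your assay may differ.

Settle the timing before allocating replicates. Reduce each cycler's read to its shortest dependable length, and lower one probe on each strand to a melting temperature of 65–67°C. Then book a calibration plate per machine, with frequency standards and about 25 wild-type samples. Set each cutoff three standard deviations below that machine's wild-type mean threshold cycle, and recalibrate whenever the timing changes.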